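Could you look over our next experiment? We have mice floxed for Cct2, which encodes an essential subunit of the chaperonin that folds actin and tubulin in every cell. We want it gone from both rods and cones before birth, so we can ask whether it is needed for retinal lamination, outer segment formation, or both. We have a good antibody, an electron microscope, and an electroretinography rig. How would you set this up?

Most people would borrow the nearest Crx-Cre and record electroretinograms. If that line is the 12-kb promoter transgene, it will also remove Cct2 from pigment epithelium and parts of the brain. You could get whorled retinas and sickly pups, then mistakenly conclude that lamination requires photoreceptor CCT2. The recordings would give no warning, because photoreceptor deletion alone can flatten them.

Ask for the 219-kb BAC-Crx-Cre and have its identity confirmed. A tdTomato cross should light up photoreceptors while leaving pigment epithelium unlabeled. Look at bipolar cells as well.

Next, pair Cre-positive flox/+ mice with flox/flox mates, expecting a quarter knockouts if the loci are unlinked. Keep Cre-negative flox/flox siblings as controls. Use your antibody on sections, where inner retinal signal cannot mask the loss. Examine layering, cilia, and nascent discs at nine days, record responses around fifteen, and repeat histology around seventeen.

You may find orderly layers without outer segments, though this advice is extrapolated from a single gene pair. If whorls, runting, or bad teeth appear, investigate deletion in other tissues first.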